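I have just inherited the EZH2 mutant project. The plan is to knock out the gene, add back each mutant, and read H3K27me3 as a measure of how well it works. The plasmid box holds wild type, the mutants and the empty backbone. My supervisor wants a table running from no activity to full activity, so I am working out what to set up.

What would a properly assembled mutant with no activity look like? Probably unlike my backbone control. Losing EZH2 can push EZH1 up, and even inactive EZH2 brings it back down. I could be subtracting compensation my mutants don't have and calling weak enzymes inactive.

So I'll clone an active-site-dead version, verify that everything expresses and assembles alike, and take 100 × (mutant − dead)/(wild type − dead) in each replicate. The EZH1 explanation is only a correlation from one line, so I'll keep the backbone arm to see whether my baselines differ.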